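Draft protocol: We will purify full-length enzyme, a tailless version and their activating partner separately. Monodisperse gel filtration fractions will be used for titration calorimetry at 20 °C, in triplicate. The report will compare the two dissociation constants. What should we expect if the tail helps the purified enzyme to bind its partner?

Comments: Rebuilding a complex from clean parts can omit support that function depends on. The bacterial Tat protein exporter, for instance, barely works in artificial vesicles until a membrane glycolipid is restored. With truncated enzymes, mixing can give a bound but inactive complex where co-expression gives an active one, probably through chaperoning, even when full-length enzyme reconstitutes well. Activity mapping therefore needs co-expressed truncations.

That error requires an inference about catalysis, however. You are measuring association between free, unaggregated proteins, for which mixing is appropriate. If the tail helps binding, expect a larger dissociation constant without it.

1. Dialyse the separate proteins against the same buffer, and measure their concentrations.
2. Titrate partner into each enzyme, and subtract heats of dilution.
3. Fit the curves and compare the constants across replicates.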